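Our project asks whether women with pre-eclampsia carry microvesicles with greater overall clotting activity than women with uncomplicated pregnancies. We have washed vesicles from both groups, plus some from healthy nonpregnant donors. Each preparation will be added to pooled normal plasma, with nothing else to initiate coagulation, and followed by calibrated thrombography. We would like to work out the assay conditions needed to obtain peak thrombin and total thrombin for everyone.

Total thrombin and a corrected peak both require a finished curve. Finishing requires the trigger to overcome tissue factor pathway inhibitor promptly, which weak vesicles cannot reliably do, even with corn trypsin inhibitor and extra phospholipid omitted. Their curves therefore run late and repeat badly. It follows that you should neutralize that inhibitor: preincubate the pool with inhibitory antibodies, initially 100 µg/mL, for 15 minutes at 37°C. Removing this brake can also expose background activation, so collect the pool in low-contact-activation citrate tubes. Verify flat 90-minute blanks and complete healthy-donor curves before comparing groups.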